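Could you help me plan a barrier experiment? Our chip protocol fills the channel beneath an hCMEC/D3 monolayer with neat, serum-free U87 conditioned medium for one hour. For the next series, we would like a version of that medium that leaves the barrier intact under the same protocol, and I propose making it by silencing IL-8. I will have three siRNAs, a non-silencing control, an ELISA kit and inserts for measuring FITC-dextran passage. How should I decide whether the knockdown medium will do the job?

Test it neat, just as you intend to use it. Dilution matters when you want to know whether a factor contributes, because U87 medium is so potent that full strength may conceal the effect of a good knockdown. Your chip, however, receives neat medium, so your question is whether silencing disables the medium at that strength. Protection at 1:20 would not make it fit for your protocol.

1. Transfect U87 cells with each IL-8 siRNA separately and with the non-silencing control.
2. Condition equal volumes of serum-free medium for equal times, using matched cell numbers. Count the cells again at collection, and spin the media to remove debris.
3. Measure IL-8 by ELISA, and take forward the knockdown media that show good depletion, along with the control.
4. Grow hCMEC/D3 cells to confluence on the inserts and serum-starve them.
5. Apply neat knockdown medium, neat control medium or fresh serum-free medium beneath replicate monolayers, as in the chip. The serum-free inserts define an intact barrier, and the control inserts show the full leak.
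6. Add 40 kDa FITC-dextran to the upper chamber at 1 mg/mL, and read fluorescence from the lower chamber after 1 hour.
7. Repeat with independently prepared batches. Before looking at the readings, settle how much passage above baseline your chip series can tolerate.

Judge each knockdown mainly against the serum-free baseline, since a medium could cause less leak than the control and still cause too much for your purpose. If control medium opens the barrier and the knockdown media stay within your margin, take them on to the chip. If they exceed it, conclude that this knockdown does not disable neat medium, and do not use it as your barrier-sparing preparation.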